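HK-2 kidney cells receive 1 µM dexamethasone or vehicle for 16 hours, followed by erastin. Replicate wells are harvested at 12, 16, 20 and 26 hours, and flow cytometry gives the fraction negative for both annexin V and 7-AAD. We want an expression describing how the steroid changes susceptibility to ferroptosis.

Neglecting growth, viability is S(t) = exp[−H(t)], where H is the accumulated per-cell death rate. Hence R(t) = S_steroid/S_vehicle = exp[H_vehicle − H_steroid].

A pure head start keeps R at or below 1. Glutathione depletion does raise the early death rate, but receptor-driven ferritin induction can restrict iron and lower the later rate enough to push R above 1. One endpoint cannot reveal both signs.

Therefore, calculate R per replicate and harvest, requiring opposite effects and a treatment-by-time interaction for reversal. Measure glutathione, ferritin and labile iron alongside, since this explanation rests on correlations in one line.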